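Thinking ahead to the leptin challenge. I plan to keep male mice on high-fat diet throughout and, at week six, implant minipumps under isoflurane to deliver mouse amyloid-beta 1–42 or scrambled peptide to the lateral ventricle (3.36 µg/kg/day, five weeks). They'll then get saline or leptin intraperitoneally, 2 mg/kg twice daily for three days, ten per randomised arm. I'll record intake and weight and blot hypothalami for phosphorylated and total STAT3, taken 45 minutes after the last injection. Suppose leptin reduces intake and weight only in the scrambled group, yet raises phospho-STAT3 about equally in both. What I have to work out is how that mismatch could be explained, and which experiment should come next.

One route to a wrong conclusion is catheter-induced inflammation, which scrambled controls would share. To explain the mismatch, however, it would have to affect the groups differently. The catheter sits away from the hypothalamus, and the scrambled mice still respond to leptin, so surgery is an unlikely explanation.

The step that the controls cannot see is homogenisation after a large leptin dose. A near-maximal, whole-hypothalamus signal could conceal reduced sensitivity or failure in a small population, such as POMC neurons. This is plausible, although equal induction over each group's saline baseline still argues against a gross failure of leptin entry or receptor activation.

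The mismatch is therefore biologically credible. Amyloid-beta most likely acts downstream of STAT3 phosphorylation or alongside it, affecting neuropeptide transcription, PI3K signalling or melanocortin output, with a cell-specific defect remaining possible.

The next experiment should challenge identically prepared mice with the melanocortin agonist MTII or vehicle and measure intake. A blunted response in amyloid-beta mice would place the defect at or beyond melanocortin receptors. A preserved response would point upstream, to be resolved by staining phospho-STAT3 in POMC and AgRP neurons after submaximal leptin and measuring phospho-Akt and Pomc and Agrp transcripts.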